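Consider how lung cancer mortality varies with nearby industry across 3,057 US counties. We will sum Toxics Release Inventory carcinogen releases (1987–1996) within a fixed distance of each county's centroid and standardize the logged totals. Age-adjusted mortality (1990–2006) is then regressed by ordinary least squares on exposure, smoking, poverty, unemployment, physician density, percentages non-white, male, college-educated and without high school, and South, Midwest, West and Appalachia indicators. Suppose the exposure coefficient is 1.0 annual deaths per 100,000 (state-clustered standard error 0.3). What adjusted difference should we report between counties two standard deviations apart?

Because you standardized the logged totals, the coefficient is the mortality difference per standard deviation of log releases. A contrast of two standard deviations therefore doubles both the estimate and its standard error.

One concern is that neighbouring counties share facilities and unmeasured characteristics, so they are not independent observations. Your state clustering already allows for dependence within states, though it misses correlation across borders. The true standard error would have to be about 0.5, roughly two-thirds larger than yours, for the interval to reach zero. Some widening is possible, but that much seems unlikely after clustering and regional adjustment, and it would leave the point estimate unchanged.

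Residual confounding also deserves thought, since industrial counties may differ in historical smoking and occupational exposure. Smoking is powerful enough that a small unmeasured difference could contribute a gap of this size. That limits a causal claim, but you are asking for an adjusted difference between counties, which the model does estimate.

Report that counties two standard deviations higher in logged nearby carcinogen releases had 2.0 more age-adjusted lung cancer deaths per 100,000 per year, holding the listed covariates constant. The standard error is 0.6 and the 95% confidence interval is about 0.8 to 3.2. Describe it as a county-level association, and give the buffer distance and the fold difference in releases that two standard deviations represents.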